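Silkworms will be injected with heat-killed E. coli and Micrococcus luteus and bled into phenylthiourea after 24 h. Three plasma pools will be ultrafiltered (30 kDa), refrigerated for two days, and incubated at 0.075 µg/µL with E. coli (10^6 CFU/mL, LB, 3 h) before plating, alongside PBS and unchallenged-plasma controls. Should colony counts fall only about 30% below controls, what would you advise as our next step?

If this number misled me despite good controls, I would look for something that removed active peptide before the assay, since neither PBS nor unchallenged plasma would reveal that loss.

I first wonder about degradation during the two days of refrigeration. To disguise strong killing, it would have to destroy much of the peptide. But the filter removes most plasma proteases, cold slows the remainder, and cecropins and moricin tolerate short storage well. I doubt that fresh material would perform much better.

Filtration could also leave behind larger effectors such as attacin, or peptides bound to carrier proteins. Free 4 kDa peptides should mostly pass, however, so this mainly limits my conclusion to the filtrate. Its 75 µg/mL is total protein, of which only a small share may be antibacterial. With controls doubling several times in LB, a 30% deficit is only about half a doubling, which is plausible for a marginal dose.

I would read this as modest inhibition at that concentration and run a dose series next, at roughly 0.075, 0.15, 0.3 and 0.6 µg/µL, with equally concentrated unchallenged filtrate. I would include time-zero counts to distinguish killing from slowed growth. The storage step can stay as it is.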